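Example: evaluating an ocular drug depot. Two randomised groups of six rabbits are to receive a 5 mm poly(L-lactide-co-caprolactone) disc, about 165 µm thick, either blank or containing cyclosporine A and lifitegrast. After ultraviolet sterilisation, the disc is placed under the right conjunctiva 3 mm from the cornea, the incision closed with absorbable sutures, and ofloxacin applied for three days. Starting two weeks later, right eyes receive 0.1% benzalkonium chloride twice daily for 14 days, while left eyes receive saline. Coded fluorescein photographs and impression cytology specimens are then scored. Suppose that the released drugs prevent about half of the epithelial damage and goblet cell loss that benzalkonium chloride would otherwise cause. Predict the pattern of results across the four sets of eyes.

Benzalkonium chloride is a detergent that damages the ocular epithelium and provokes inflammation, increasing fluorescein staining and depleting goblet cells. The polyester disc slowly releases cyclosporine A and lifitegrast, which restrain T-cell activation and adhesion.

Surgery and a foreign material can also inflame the conjunctiva, and the left eyes experience neither. However, a small incision should largely heal in the two weeks before challenge, with four weeks elapsing before scoring. Any remaining reaction should be mild and concentrated around the disc and sutures. Both sets of right eyes share the polymer, surgery and antibiotic, so these would not account for a difference between them.

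The two sets of left eyes should therefore look alike, with minimal staining and plentiful goblet cells, since little drug will reach the opposite eye. Right eyes with blank discs should show the heaviest staining and the fewest goblet cells. Right eyes with drug-loaded discs should lie roughly halfway between these extremes on both measures, showing partial protection.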